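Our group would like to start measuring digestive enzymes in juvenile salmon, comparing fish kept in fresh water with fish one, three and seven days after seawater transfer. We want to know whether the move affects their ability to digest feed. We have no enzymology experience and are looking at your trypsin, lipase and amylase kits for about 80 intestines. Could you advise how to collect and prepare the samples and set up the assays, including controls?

Pilot each kit on a few spare fish to find dilutions giving linear rates, then proceed as follows:

- Sample freshwater controls at every time point, ideally from replicate tanks. Standardise time since feeding and record gut fullness, because transfer suppresses appetite.
- Dissect pyloric caeca with attached fat, which contains the pancreas. Treat gut contents consistently, snap-freeze and store at −80°C.
- Homogenise in ten volumes of cold, kit-compatible buffer without protease inhibitors, which block trypsin. Spin at 10,000 g for ten minutes at 4°C and aliquot from beneath the fat.
- Run duplicates at one temperature with standards, substrate-free blanks, positive controls and a pooled extract on every plate.

Report activity per milligram of protein. Total trypsin requires enteropeptidase activation, and low amylase is normal in salmon.

Kit buffer replaces the gut's ions, so any direct effect of swallowed seawater could be missed. To check, assay pooled extract with and without salts approximating seawater-phase gut fluid, matching pH and blanks.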